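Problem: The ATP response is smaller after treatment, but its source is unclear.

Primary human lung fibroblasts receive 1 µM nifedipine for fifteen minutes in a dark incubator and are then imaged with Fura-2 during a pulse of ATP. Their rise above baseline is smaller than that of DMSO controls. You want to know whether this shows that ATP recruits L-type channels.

Possible cause: Nifedipine may have raised Ca²⁺ in the incubator, leaving higher resting levels or emptier stores. Support for this effect is slim, so verify it directly.

Remedy: Look first for entry with about 50 mM KCl replacing equimolar NaCl. Its absence in ATP-responsive cells argues against L-type involvement. Then follow fresh cells from a two-minute untreated baseline through the full drug exposure, withholding ATP, and repeat with DMSO. Any drug-specific rise invalidates the nifedipine test. Require a blocker that leaves resting Ca²⁺ unchanged while reducing both KCl and ATP responses.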